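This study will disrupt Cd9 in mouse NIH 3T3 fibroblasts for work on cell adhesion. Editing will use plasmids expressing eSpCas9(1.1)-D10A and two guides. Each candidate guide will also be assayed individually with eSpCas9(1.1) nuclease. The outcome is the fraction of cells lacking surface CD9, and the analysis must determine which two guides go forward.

No guide will be excluded for low nuclease activity alone, because such guides can form effective D10A pairs. That is established in plasmid-transfected human lines, so it will be checked here in mouse cells. Weak candidates will receive strong opposite-strand partners, with PAMs outward and spacing within about 100 bp. At constant total DNA, such a pair will qualify if its nickase knockout clearly exceeds both single nicks and the weak guide's nuclease result. Non-targeting and working-pair controls will accompany each run. Qualifying pairs will be ranked with all other pairs by CD9 loss under the nickase, and the highest will advance.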